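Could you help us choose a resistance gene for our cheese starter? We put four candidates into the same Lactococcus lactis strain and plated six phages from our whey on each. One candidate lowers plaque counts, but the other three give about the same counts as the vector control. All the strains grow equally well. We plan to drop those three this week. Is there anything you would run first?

Most people would replate, but genes that reduce progeny per infection can leave plaque counts unchanged every time. Measure multiplication in broth for all 24 pairs before dropping anything. Infect matched candidate and control cultures at 0.001 to 0.01 phage per cell, in biological triplicate. Once control phage has risen at least a hundredfold, but before it plateaus, remove cells and titer on the undefended strain. With equal inputs, log protection is log10(control titer / candidate titer). Compare candidates within each phage, alongside your plates, since evidence favoring broth comes from one enteric defense family.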